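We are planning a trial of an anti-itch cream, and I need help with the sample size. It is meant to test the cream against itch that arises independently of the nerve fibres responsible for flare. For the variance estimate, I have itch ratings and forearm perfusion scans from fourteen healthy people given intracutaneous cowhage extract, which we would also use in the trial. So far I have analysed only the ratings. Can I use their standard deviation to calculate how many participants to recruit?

Ratings and scans like yours arise from whichever nerve endings the agent reaches. On spicules, cowhage stays superficial and causes itch with hardly any flare. Injected, it appears to reach deeper mechano-insensitive C-fibres too, causing more pain and a flare about an order of magnitude larger. Your standard deviation therefore probably describes a response involving the very fibres you want to exclude, and no sample size would repair that.

Look at your scans first. Multiply the pixels above baseline noise by pixel area, and take each person's maximum. Extracts vary in potency, but expect values well beyond the roughly 1 cm² of a local reaction.

Then collect fresh pilot ratings with 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, made up in synthetic interstitial fluid at pH 7.4. Slight redness at the BAM8-22 site is acceptable. If injection is optional, cowhage spicules also work. The fibre evidence is slim, so verify that volunteers itch without spreading flare, using vehicle and histamine for comparison. Base your recruitment target on the variance from that pilot.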